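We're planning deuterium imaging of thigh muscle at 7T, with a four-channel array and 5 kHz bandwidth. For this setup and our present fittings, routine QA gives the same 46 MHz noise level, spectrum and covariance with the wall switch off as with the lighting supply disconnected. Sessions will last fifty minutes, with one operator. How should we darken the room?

**Best answer:** Whenever an ordinary control stands in for complete removal, ask whether anything survives it, since leftovers can spoil a sensitive test. A water mould with a partly silenced resistance gene, for instance, still throws up false positives on the drug, whereas a verified silent line is fine to use. In deuterium work, switched-off lighting can go on adding noise and obscuring weak peaks, probably because its electronics stay live.

That requires a gap between switched off and truly unpowered. Your QA compares exactly those states, at the right frequency and with the right coil, and finds none. Agreement between lights on and lights off would not have told you this.

So use the wall switch. Tell the participant that it will be dark, shut the RF door, and run your prescans and imaging in that same state.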